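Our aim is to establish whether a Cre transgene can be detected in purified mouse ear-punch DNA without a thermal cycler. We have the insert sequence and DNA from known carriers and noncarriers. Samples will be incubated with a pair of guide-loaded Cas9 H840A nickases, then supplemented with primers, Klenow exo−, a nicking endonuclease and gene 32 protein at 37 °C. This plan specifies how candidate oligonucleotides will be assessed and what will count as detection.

**Layout.** Guides will target opposite strands 100–250 bp apart, with PAMs pointing outward. Reading from the 5′ end, primers will carry a nicking-site tail, the flap complement from protospacer position 16 to PAM-distal position 1, and an overhang continuing inward.

**Primary criterion.** We will draw each initial extension product as terminating where the opposite protospacer begins, then compute the nearest-neighbor Tm of its overlap with the other primer. That overlap is just the overhang, and it must exceed 50 °C. Failing candidates will be lengthened, probably to 30–40 target-binding bases in total. Flap segments anywhere from 40 to 56 °C will be left alone.

**Rationale.** Bound Cas9 is thought to obstruct Klenow, although the evidence is indirect. Ranking primers by overall Tm would credit bases missing from the truncated product, and gene 32 protein weakens whatever pairing remains. Amplification could then stay linear.

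**Verification.** Reactions will receive 15 minutes with Cas9, followed by 90 minutes with 50 nM of each primer and 8 µM gene 32 protein. Detection requires an internal-probe signal in carriers that is absent from noncarriers and from reactions lacking Cas9.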